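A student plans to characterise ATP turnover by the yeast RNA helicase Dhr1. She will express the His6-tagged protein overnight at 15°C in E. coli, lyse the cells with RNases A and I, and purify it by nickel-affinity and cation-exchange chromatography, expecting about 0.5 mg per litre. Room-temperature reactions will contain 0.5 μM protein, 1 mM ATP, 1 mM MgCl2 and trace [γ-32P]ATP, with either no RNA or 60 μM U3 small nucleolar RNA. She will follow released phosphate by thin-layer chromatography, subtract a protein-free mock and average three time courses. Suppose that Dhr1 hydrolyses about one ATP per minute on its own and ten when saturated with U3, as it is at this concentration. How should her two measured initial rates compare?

I'll start with the expected amounts. At 0.5 μM enzyme, one turnover per minute releases 0.5 μM phosphate per minute, and ten release 5 μM. With 1 mM ATP, even the faster reaction uses only 10% in twenty minutes, so there is a comfortable initial-rate window.

Could some of the stimulated activity belong to a bacterial enzyme? The yield is low, an RNA-dependent ATPase such as Rho could follow Dhr1 through purification, and a protein-free mock would not reveal it. To double the stimulated rate, a contaminant at 1% of the Dhr1 concentration would need roughly a thousand turnovers per minute. Such enzymes exist, but one would have to survive two different separations at that level and respond well to structured U3. Nothing here points to that, so I regard it as unlikely. An ATPase-dead Dhr1 purified identically would confirm the attribution.

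I also wonder about RNase carried over from lysis. Most should wash through the nickel column, and the remaining traces would have to destroy most of a 60 μM RNA pool during the early time points to end saturation. A few nicks would probably leave fragments that still stimulate the enzyme.

Finally, that much RNA can compete with ATP for the 1 mM magnesium. This would matter if it pushed MgATP below what the enzyme needs, but I am taking the stated ten per minute as the turnover at this U3 concentration, which already includes any such effect.

I therefore expect the U3 reaction to be about ten times faster, at roughly 5 μM phosphate per minute against 0.5 μM without RNA, after subtracting the mock. She should fit the first ten to twenty minutes with U3 and follow the RNA-free reaction for an hour or more, when about 3% of the ATP will have been hydrolysed.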